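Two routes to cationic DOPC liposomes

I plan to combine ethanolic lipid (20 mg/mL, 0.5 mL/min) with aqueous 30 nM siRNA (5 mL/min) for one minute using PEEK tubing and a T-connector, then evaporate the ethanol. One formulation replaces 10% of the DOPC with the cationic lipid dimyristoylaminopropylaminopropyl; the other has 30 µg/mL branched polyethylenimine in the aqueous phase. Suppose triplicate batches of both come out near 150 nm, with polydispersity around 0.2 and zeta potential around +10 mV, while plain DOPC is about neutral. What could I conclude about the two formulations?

Both routes appear to give similarly sized, mildly cationic liposomes. Could the tubing have taken up enough additive to undermine that? Each run contains roughly 1 mg of cationic lipid or 150 µg of polyethylenimine, whereas a few square centimetres of PEEK would hold on the order of a microgram. The shift from neutral to +10 mV also shows directly that charge reached the particles, and the triplicates agree. The straightforward reading therefore holds. Either additive reproducibly gives liposomes of about 150 nm with reasonably narrow size distributions and a modest positive charge. They are comparable on these physical measures, and both are suitable to take forward to siRNA loading and delivery tests.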